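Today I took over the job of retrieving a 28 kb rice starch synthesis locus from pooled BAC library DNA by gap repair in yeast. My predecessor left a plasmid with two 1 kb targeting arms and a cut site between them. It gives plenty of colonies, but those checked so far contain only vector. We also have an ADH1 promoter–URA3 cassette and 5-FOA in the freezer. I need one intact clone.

The plasmid is probably closing by end joining. Switching to tiny hooks between promoter and URA3 would suppress that background, but would sacrifice my long homology. I can keep both advantages by inserting the entire cassette between the existing arms and linearizing at a unique site in a short linker between promoter and gene. On 5-FOA, cells that reseal the plasmid will regain URA3 expression and die. Those that retrieve the locus will lose the cassette and grow. I have little evidence for rice, so I will check both junctions and the interior by PCR.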